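To make a protein phosphorylated at one chosen site, researchers engineer bacteria to read a stop codon as phosphoserine. Full-length product seems proof of success. In strains lacking the factor that terminates at that codon, however, ordinary amino acids can also carry synthesis through, and an abundant product may be mostly unphosphorylated.

To find the neurons behind odour learning, researchers silence them in nematodes. One type can seem dispensable when silenced alone, yet prove important when others are silenced too. Its partners probably substitute for it, though unequal silencing has not been excluded.

Both assays score arrival at an endpoint that may be reachable by more than one path.

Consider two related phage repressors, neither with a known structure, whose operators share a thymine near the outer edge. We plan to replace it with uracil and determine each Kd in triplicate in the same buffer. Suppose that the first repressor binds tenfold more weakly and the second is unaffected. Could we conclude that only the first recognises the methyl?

The claim about the second protein rests on an endpoint that persists after a deletion, and a different path could be maintaining it. Tight binding corresponds to full-length product or successful learning. A complex that distorts the DNA to regain energy would correspond to the substitute amino acid or partner neurons. We might announce that recognition has diverged when the proteins differ only in how they accommodate uracil.

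An unchanged uracil Kd does not exclude methyl recognition. Compensating rearrangement is the probable reason, although its prevalence is unknown. For both repressors, therefore, compare C:G with 5-methyl-C:G at that position, and footprint 60-base-pair T, U and methyl-C duplexes with DNase I, unbound and at saturation. If the second repressor shows methylcytosine rescue with a normal footprint, it probably reads the methyl too. Until then, report its contact as unresolved.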